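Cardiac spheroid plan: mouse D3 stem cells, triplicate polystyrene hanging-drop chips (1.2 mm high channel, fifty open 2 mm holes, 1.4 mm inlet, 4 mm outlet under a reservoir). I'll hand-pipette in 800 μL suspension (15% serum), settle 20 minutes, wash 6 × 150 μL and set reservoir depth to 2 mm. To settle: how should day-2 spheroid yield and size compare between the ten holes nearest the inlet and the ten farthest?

The obvious expectation is that the two ends match. The channel fills in seconds, whereas cells sinking at a few micrometres per second need roughly five to ten minutes to fall 1.2 mm. A well-mixed suspension therefore reaches the far holes essentially undepleted, and each hole collects cells from a similar volume above it. After 20 minutes, those cells lie in the drops, below the main wash flow.

Could hand pipetting burst the drops, particularly near the inlet, where pressure is highest? Taking the surface tension of serum-containing medium as roughly 0.05 N/m, a drop of 1 mm radius can hold up to about 2γ/r = 100 Pa, or 10 mm of water. The reservoir, channel and drop together give a few millimetres of head, using perhaps 30–50 Pa of that.

Delivering 800 μL over five to ten seconds gives an inlet speed of roughly 0.05–0.1 m/s and a dynamic pressure of only 1–5 Pa. Assuming a channel around a centimetre wide and several centimetres long, viscous resistance adds about another 5 Pa, and the 4 mm outlet offers little back pressure. Using up the remaining margin would take something like squirting in the whole load in a second. Ordinary steady pipetting stays well short of that, as do the 150 μL washes, with the reservoir drawn down as it fills.

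The drops should therefore hold, and the first expectation stands. On day 2, the nearest ten and farthest ten holes should both yield about one spheroid in nearly every drop, with similar diameters across all three chips. Since diameter follows the cube root of cell number, even a 20% loading difference would change it by only about 6%.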